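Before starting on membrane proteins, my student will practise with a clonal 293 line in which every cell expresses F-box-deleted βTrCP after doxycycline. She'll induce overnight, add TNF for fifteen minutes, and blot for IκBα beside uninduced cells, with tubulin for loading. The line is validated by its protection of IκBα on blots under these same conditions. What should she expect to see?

Untransfected cells masking the effect would be the usual concern, but all of yours express the construct.

A subtler question is how far a blocker's validation stretches. An interfering fragment can protect one target and miss another that depends on the same enzyme. For unknown reasons, F-box-deleted βTrCP can do this with targets of the HIV-1 adaptor Vpu, whatever dose is tried. Excluding the ligase there takes a knockout of both paralogs, with each restored separately and any ligase-binding mutant interpreted cautiously.

That mistake, however, requires carrying a validation over to a different substrate or readout. Your student changes neither, and IκBα is a textbook βTrCP substrate.

She should see IκBα largely disappear after TNF in uninduced cells and persist in induced ones, perhaps with a slower, phosphorylated band. Have her run the blot as planned and read the protection in the ordinary way.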